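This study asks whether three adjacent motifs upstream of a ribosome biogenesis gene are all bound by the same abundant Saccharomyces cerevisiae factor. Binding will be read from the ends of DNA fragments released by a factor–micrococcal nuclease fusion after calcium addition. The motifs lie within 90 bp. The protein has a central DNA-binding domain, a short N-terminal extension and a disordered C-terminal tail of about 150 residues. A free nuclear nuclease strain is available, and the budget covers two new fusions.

**Constructs.** We will spend the budget on one fusion at each terminus, both with the full linker of about 33 residues, including triple FLAG. We will not spend it on a shortened linker. Removing some 25 residues next to a 150-residue flexible tail should barely alter where the nuclease travels, and at an end held away from DNA it could prevent cutting. Relocating the attachment point is more likely to change the pattern. This expectation rests on few factors, so we will compare the two profiles directly.

**Acceptance.** Each fusion must smear genomic DNA by about 2.5 minutes in calcium, while the free enzyme leaves it largely intact. Normal growth is insufficient.

**Sampling.** From a 10–60 second series, we will select the time giving the greatest enrichment at established targets.

**Quantification.** Per-base end counts will be multiplied by genome size over mapped fragments, and the equivalently normalised control will be subtracted.

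**Interpretation.** Strong, isolated motifs, oriented identically, will define each fusion's single-site signature. Since one site can produce three peaks, we will call a motif bound only if mutating it removes its expected cuts.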